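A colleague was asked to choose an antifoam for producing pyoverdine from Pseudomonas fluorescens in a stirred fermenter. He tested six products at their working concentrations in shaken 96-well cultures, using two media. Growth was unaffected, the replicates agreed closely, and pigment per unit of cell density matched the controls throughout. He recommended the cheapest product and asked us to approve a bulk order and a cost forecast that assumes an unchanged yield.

The order should wait, because the forecast rests entirely on cultures grown in wells. Even shaken wells can be short of oxygen, which may hold down control production and conceal inhibition. Using two media does not address this, since both shared the vessel. An additive that seems harmless there could cost a quarter of the yield, or even most of it, in an aerated culture.

He should retest all six products at working concentration in 250 mL Erlenmeyers containing 25 mL, shaken at about 180 rpm. Plates should run alongside with the same inoculum, temperature, solvent and one of his media. Each format needs its own controls and at least three biological replicates, sampled at comparable growth phases.

He should subtract antifoam-only blanks from supernatant A405, divide by culture density, and calculate treated/control ratios with confidence intervals. Products whose intervals exclude a costly loss in both formats can proceed to a fermenter pilot. Any that lower production need a dose response in the responsive format. Evidence for such masking is narrow, so this check must establish whether it affects his strain.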